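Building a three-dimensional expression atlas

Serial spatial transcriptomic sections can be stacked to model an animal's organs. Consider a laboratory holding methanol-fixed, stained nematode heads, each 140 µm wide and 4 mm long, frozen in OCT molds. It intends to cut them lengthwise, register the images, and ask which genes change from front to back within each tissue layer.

The reconstruction depends on how the worm lies during cutting. Here, one degree of tilt halves the number of full-length sections and confounds depth with axial position, however well the block face is aligned. First section a bed of plain OCT flat on the chuck. Lay the cold piece, cleared of old OCT, fully against it, cover with chilled OCT, and freeze immediately. Cut with the head angle and chuck rotation unchanged. Because evidence on RNA preservation is sparse, compare integrity in spares with and without this transfer.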